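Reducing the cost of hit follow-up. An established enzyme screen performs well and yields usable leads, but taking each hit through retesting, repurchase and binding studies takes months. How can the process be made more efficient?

The biggest saving usually comes from following up fewer compounds, in batches, with the cheapest decisive tests first. Start by tracing your last twenty or thirty hits to see where they waited and why they were dropped. Queues and deliveries often take longer than the experiments, and whichever test eliminated most compounds should move earlier if it can.

Before ordering anything, cluster the hits by scaffold and have a chemist choose two or three per series, plus the best singletons. Use previous screens to flag frequent hitters. Then run one standard package on library stock: duplicate eight to ten point dose responses, an independent readout, a detergent control, your main selectivity counterscreen and LC-MS. Agree the pass criteria beforehand, so that borderline compounds do not get retested indefinitely.

Order the survivors together, typically 2 to 5 mg each, with a few close analogues in the same shipment. That gives you early structure-activity information without a second wait. Reserve custom synthesis for series that already have good support. While the order is in transit, prepare one large protein batch, validate the binding assay with a known ligand and book the instrument.

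For binding, use one fast method across the whole set. SPR is a good default if the enzyme tolerates immobilisation. Thermal shift is cheaper and easier to set up, although real binders can give no shift. Save ITC for the best few, and do the same with crystallography unless you already have crystals that soak well, in which case it can come first. If instrument access is the bottleneck, outsourcing one batch may cost less than waiting.

Since the screen already works, leave it alone, and check the new triage rules against an old campaign to make sure that they would have kept your eventual leads. Hold deferred hits on a reserve list in case the first series fail.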